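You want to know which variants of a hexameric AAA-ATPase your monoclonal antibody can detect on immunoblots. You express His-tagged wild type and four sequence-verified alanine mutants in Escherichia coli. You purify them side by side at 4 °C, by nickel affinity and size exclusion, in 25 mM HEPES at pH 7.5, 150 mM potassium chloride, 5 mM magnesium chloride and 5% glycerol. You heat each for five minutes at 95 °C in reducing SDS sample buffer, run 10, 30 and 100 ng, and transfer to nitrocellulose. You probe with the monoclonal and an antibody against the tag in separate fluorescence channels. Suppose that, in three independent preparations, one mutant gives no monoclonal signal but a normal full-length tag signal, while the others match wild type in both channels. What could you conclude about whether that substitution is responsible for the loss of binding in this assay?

A blank monoclonal channel tells me something only if the protein reached the membrane. Here the tag antibody gives a normal, full-length band in the same lane, which rules out poor expression, a loading mistake or failed transfer. It also makes degradation an unlikely explanation. A tiny clip at the untagged end could escape notice, but it would have to affect essentially every molecule of this mutant, in three preparations, while sparing the epitope in the proteins purified beside it.

Could the tag or the buffer create the difference? All five proteins carry the tag, and four bind the monoclonal normally, so neither the tag nor the antibody bound to it generally obstructs detection. Potassium can precipitate dodecyl sulfate and disturb a gel, but every sample has the same potassium concentration, and the tag bands show that the proteins ran properly. HEPES, magnesium and glycerol offer no plausible way to erase one variant's epitope under these conditions.

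An alanine substitution might well destabilise the hexamer, especially with no nucleotide added. That would matter in a native binding assay, but heating to 95 °C in reducing SDS dismantles and largely unfolds all the variants, so their original assembly should have little bearing on this blot. Sequence verification excludes an unintended coding change, and three independent preparations make a handling accident remote. The loading series also shows that this is more than a marginal difference. If wild type is visible at 10 ng and the mutant is invisible at 100 ng, detection has fallen roughly tenfold or more.

I would conclude, with high confidence, that the substitution is responsible for the loss of detectable binding in this assay, and that the other three substitutions are tolerated. The simplest explanation is that the residue forms part of a linear epitope, although the blot does not prove direct contact or predict binding to the folded enzyme. Neither is needed to say which variants the antibody detects on immunoblots, so I would report the result without further experiments.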